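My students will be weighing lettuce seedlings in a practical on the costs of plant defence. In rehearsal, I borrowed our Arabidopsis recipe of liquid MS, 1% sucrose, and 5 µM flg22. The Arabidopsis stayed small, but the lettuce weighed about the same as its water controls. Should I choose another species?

Equal weights can arise either because a plant ignores flg22 or because its medium hides the response. Sucrose can hide it in poppy while Arabidopsis still responds. Whether lettuce behaves similarly needs checking.

Before switching species, compare water and flg22 at both 0% and 1% sucrose, matching MS strength and medium changes. Weigh at least eight seedlings per group after five to seven days, and repeat independently. Within each medium and run, calculate 100 × (1 − mean treated weight / mean mock weight). Teach with sugar-free medium if it gives healthy controls and consistent inhibition.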